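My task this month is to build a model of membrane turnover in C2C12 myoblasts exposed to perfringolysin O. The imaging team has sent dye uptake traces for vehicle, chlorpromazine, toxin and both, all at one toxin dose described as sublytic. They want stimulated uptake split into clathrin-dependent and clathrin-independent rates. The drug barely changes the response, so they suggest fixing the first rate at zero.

That zero would shape every prediction, so what supports it? It assumes that the drug changed endocytosis while leaving toxin damage the same. Yet an inhibitor can make cells more vulnerable to a pore former. If that happened, my "independent rate" might absorb dye leakage or repair-associated uptake, and a good fit would never warn me. I know of only limited evidence, involving pneumolysin and glia, with no settled mechanism. Myoblasts need their own check.

Above all, I need the fraction of cells that admit propidium iodide when both agents are present, measured during the uptake window. Tolerance of each agent separately cannot supply that number.

I will ask for all four groups again, side by side, at the current dose and several much lower ones, with positive and total cell counts throughout. I will fit only conditions where the toxin visibly raises uptake, positivity remains below roughly 5%, and the drug contributes no further injury. If it sensitizes the cells, we go down in toxin and match cytotoxicity between groups. If stimulation disappears before the extra injury does, we need a different inhibitor.

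For accepted conditions, my input will be R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is fluorescence. I must pair the combination with drug alone, and toxin with vehicle. Then I can compare integrated curves within each session.

I also want a transferrin check of drug activity, plus dynasore and potassium depletion with identical injury monitoring. If inhibition appears in undamaged cells, the clathrin term stays, though I will label it "inhibitor-sensitive" because drugs do not prove the route. If several validated perturbations do nothing across doses in intact cells, zero becomes defensible. Neither outcome gives me a rate for toxin entry, which is a separate cargo.

Until then, I will mark the split as undetermined.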